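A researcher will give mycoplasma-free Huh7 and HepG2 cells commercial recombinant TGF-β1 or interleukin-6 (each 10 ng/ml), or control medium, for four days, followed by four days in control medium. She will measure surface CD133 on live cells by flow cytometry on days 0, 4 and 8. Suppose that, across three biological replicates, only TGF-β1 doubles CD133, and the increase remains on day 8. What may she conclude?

Control cultures measured on the same days account for changes due to density and time in culture, while live-cell gating excludes nonspecific staining of dead cells. A doubling across three biological replicates can therefore be attributed to TGF-β1.

Could the day 8 signal merely reflect leftover cytokine? An ordinary medium change removes nearly all of it, and cells internalize and degrade receptor-bound TGF-β1 within hours, so the original dose is unlikely to sustain a full response for four more days. Cell division and protein turnover would also be expected to erode a briefly induced increase over that time. The persistence is thus a real observation, although these measurements do not identify what maintains it or whether the cells have acquired stem-like behaviour.

She may conclude that TGF-β1 at 10 ng/ml roughly doubles surface CD133 in Huh7 and HepG2 cultures, and that the increase lasts at least four days after withdrawal. Interleukin-6 does not produce this effect at the same dose and duration.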